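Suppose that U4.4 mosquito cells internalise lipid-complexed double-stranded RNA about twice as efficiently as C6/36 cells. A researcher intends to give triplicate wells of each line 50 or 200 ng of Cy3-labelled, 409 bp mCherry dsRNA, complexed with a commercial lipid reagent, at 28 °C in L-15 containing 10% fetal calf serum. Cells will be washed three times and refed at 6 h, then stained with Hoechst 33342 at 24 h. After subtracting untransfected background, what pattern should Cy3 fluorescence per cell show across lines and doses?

The measured quantity is Cy3, so the useful approach is to follow the dye from the complex to the cell. During the first six hours, nucleases from serum or cells could cut the RNA, leaving labelled fragments that are washed away. To erase a twofold difference, this would have to remove about half the available material selectively from the U4.4 wells. Both lines receive the same serum, lipid complexation shields the RNA, and the exposure is short, so such a large, selective loss is unlikely.

Washing removes free complexes, although some will remain on the plastic or cell surfaces. Surface signal would have to rival internal signal to flatten the comparison substantially. Three washes and a further 18 hours for bound complexes to enter make that unlikely, and measuring within cell outlines excludes most deposits on the plastic.

Inside the cells, much of the material stays in endosomes, where Cy3 remains fluorescent despite the acidity. Some reaches the cytosol, and here the lines differ, because U4.4 cells have functional Dicer-2 whereas C6/36 cells are defective in it. Dicing, however, leaves the dye attached to shorter RNAs within the cell. Cancelling the uptake advantage would require U4.4 cells to degrade further and export about half their total label, which is improbable when only the escaped fraction is accessible to Dicer. Finally, division shares the remaining dye among the nuclei counted with Hoechst, but modest growth differences over one day should shift the ratio only slightly.

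Background-subtracted Cy3 per cell should therefore be roughly twice as high in U4.4 as in C6/36 at each dose, and higher at 200 ng than at 50 ng in both lines. The dose effect should approach fourfold if uptake is proportional, and be smaller if it begins to saturate. The signal reports delivered label, without establishing how much RNA is intact or cytosolic.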